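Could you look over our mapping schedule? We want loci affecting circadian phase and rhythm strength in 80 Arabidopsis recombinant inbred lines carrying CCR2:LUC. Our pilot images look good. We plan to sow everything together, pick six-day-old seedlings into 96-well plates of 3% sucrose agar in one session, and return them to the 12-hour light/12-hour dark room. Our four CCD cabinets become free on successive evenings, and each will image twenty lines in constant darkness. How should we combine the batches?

The usual first move is to subtract each batch's mean, but that cannot recover rhythms that have faded too far to fit. Your batches would spend zero to three light/dark cycles in the wells. Each cycle can add damping and about an hour of delay, and you might lose a quarter of the last batch. Fix the calendar instead.

1. Sow on four successive days and entrain on the growth plates.
2. Pick each batch at six days old, shortly before lights-off, and image from that same dusk. Include both parents in every cabinet.
3. Apply FFT nonlinear least squares to an identical window covering three or more cycles, and read phase at the second peak.
4. Give each unfitted seedling a relative amplitude error of 1 before averaging, and list each line's failure percentage. Otherwise, a weak line is judged only by its best seedlings.

These sizes rest on limited evidence, mostly from your reporter. To check them under your cameras, image one parent after zero to three cycles in wells, all at the same age.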